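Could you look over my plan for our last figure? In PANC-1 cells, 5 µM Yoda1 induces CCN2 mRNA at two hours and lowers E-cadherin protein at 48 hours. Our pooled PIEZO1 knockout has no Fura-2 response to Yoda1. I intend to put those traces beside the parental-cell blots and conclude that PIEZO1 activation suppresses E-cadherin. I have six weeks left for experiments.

Spend them blotting the knockout. Slow Yoda1 responses frequently require PIEZO1, even after four days, but a brief recording cannot exclude other actions during long exposure. CCN2 induction could collapse while E-cadherin still falls. Published findings are mixed, so test each yourself.

1. Give knockout and scrambled-guide cells vehicle or 1, 5 and 10 µM Yoda1 in three or more independent runs. Harvest at both times and compare baselines.
2. Use genotyped, low-passage cells, rechecking calcium up to 10 µM at each passage. Include ATP and an unrelated E-cadherin suppressor as positive controls.
3. Compute R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in scrambled) separately for CCN2 and E-cadherin. Zero indicates complete dependence and one indicates none. Add confidence intervals and an experiment-matched genotype-by-treatment test.
4. Repeat with siRNA, and try BAPTA-AM on the early response.

Keep your conclusion if controls lose E-cadherin strongly and its R is low. Otherwise, assign PIEZO1 only the share eliminated. Any remainder could come from functional cells in the pool, so leave it unexplained until you have tested validated null clones.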